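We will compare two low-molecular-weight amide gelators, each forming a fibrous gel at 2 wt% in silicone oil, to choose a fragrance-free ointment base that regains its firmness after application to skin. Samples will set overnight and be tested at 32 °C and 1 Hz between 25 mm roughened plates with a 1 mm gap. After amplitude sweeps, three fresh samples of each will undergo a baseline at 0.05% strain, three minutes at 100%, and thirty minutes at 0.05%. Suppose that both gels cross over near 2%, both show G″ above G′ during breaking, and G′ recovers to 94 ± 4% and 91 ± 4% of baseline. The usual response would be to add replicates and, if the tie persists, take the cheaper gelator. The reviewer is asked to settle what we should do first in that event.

More replicates would sharpen a three-point difference that is unlikely to matter on skin, so the question is whether the tie reflects the intended use.

Loading could damage the gels and depress their baselines, but nothing stated suggests it, and fresh samples avoid damage carried over from the sweeps. The 0.05% probe is far below the crossover, and 32 °C is appropriate. During breaking, deformation could be lost to wall slip, although roughened plates make that less likely. Evaporation could mimic recovery if the silicone were volatile, but little surface is exposed at the rim.

What the network becomes during those three minutes is less certain. A strain fifty times the crossover, with G″ above G′, establishes yielding, but does not show that the fibres themselves have broken. At 100% strain, the plate edge moves only 1 mm each way and keeps returning, with a peak shear rate of about 6 s⁻¹. The gel could simply separate into intact fibrous clusters that stay beside their neighbours and reconnect when motion stops. Two quite different gelators could both recover well from that.

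Rubbing drags ointment over centimetres in a thin film. Assuming a finger speed of 10 cm/s and a thickness of 0.1 mm, the rate is 1,000 s⁻¹. Fibres may then be shortened, aligned or packed into lumps that release oil. Recovery from that state can depend on fibre regrowth, which varies with gelator solubility and may require reheating. The present test could therefore hide a large difference, or a shared failure, and repeating it would reveal neither.

The first step should be to repeat the comparison with a breaking step that resembles application, using about 1,000 s⁻¹ of continuous shear for a minute, followed by the same recovery measurement. Use a narrower gap and confirm that the sample stays in it, since ejection would look like poor recovery. Confidence in this priority is high, although whether it will separate the gelators remains open.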